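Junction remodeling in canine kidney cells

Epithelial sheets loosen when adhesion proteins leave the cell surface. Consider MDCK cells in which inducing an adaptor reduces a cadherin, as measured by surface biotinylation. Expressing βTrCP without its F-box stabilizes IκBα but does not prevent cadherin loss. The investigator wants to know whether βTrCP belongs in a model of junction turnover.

It remains a candidate. This inhibitor can spare a control substrate while failing, at all tested doses, to protect another dependent protein. The evidence is limited, so test canine cells directly. Delete both βTrCP paralogs, verify every allele, and reintroduce each individually, since they need not be interchangeable. For each line, divide uninduced by induced surface cadherin. A requirement appears as a fall toward one that add-back reverses. The wild-type adaptor should also lose its advantage over a ligase-binding mutant in the knockout, unless that mutation disrupts additional interactions.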